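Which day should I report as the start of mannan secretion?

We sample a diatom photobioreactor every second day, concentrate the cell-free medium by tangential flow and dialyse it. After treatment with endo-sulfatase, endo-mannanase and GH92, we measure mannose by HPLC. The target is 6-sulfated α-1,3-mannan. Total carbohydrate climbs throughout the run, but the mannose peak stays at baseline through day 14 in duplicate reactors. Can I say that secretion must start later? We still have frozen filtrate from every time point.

**Best answer:** All those time points are inconclusive for now. Tangential flow and dialysis keep other polymers together with the mannan, and working enzymes can be entirely inactive in that mixture. Sulfated fucans may be responsible, although nobody has pinned this down. Duplicate reactors would share the problem, and a better detector cannot see a product that never formed.

Go back to the frozen filtrate.

1. **Enrich by anion exchange.** This is the change that matters most. Try 200 mL per time point, washing with 1.35 M NaCl and eluting with 2.5 M, then desalt. Elution can vary with strain and resin, so begin by running salt steps on a late sample and acid-hydrolysing the fractions to find the mannose-rich ones.
2. **Run the digest.** Supply all three enzymes in excess, at 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 containing 0.5 M NaCl and sea salts for calcium. Keep an undigested aliquot alongside.
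3. **Fix the readout.** The digest ends mainly at mannose-6-sulfate, which will not count toward your mannose peak. Treat it with a second, exo-acting mannose-6-sulfate sulfatase before injection, or switch to a PAHBAH reducing-sugar assay.
4. **Calculate.** Subtract the undigested signal and calibrate with pure mannan digested identically. Pass a known amount through the column to measure recovery, which should be around 80%. Culture concentration is the mannan mass in the eluate divided by (fractional recovery × culture volume). Preparative yield is a poor substitute because it can be several times too low.
5. **Challenge the blanks.** Add equal amounts of pure mannan to purified sample and to buffer before digestion. If the sample gains less signal, clean it up further.

Only blanks that pass these checks count as "not detected," and they do not exclude other mannan structures. The inhibition is only thinly documented, so digest one late sample with and without the column to see its effect in your reactors.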